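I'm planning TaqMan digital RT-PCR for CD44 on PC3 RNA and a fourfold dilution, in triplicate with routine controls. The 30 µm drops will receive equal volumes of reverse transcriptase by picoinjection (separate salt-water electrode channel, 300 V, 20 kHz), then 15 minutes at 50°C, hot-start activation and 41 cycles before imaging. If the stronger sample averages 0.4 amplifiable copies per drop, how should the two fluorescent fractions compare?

Suppose we ride along with a probe in a drop lacking CD44 RNA. At the injector we meet the field for roughly milliseconds. Could that separate our dye from its quencher? Even 300 V across tens of micrometres is far too weak to break covalent bonds, and the conducting drop screens much of it. The electrode is in its own channel, so electrolysis products do not reach us. The field merely destabilises the oil film.

Next we wait in the collection tube, spend 15 minutes at 50°C, and go through activation and cycling. Heat might cleave a few of us, but a false positive would need a substantial share of the drop's probes cut. TaqMan probes routinely survive this treatment, and slight hydrolysis would lift the background in all drops alike. Without a target to bind, we reach imaging still quenched. In an occupied drop, the RNA becomes cDNA and amplification drives extensive probe cleavage.

The fractions should therefore follow Poisson loading, since injection doubles volume without changing copies per drop. We expect 1 − exp(−0.4), or about 33%, for the stronger sample and 1 − exp(−0.1), or about 9.5%, for the dilution. That is about a 3.5-fold difference, which returns to fourfold after correcting for drops with multiple copies.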